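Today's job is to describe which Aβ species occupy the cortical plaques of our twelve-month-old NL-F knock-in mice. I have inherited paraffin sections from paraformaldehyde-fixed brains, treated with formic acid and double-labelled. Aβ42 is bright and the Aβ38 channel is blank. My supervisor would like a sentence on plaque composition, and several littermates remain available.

That blank channel comes from tissue given paraformaldehyde and then formic acid, which can leave Aβ38 undetectable in these mice while Aβ42 looks fine. I cannot call it absent yet. I will perfuse a few littermates with saline and immediately fix one hemisphere in Bouin's fluid for a day, and the other in paraformaldehyde. Both get paraffin embedding, four minutes of 98% formic acid on dewaxed sections, and identical labelling and imaging. The evidence is only qualitative, so these pairs are my check. Meanwhile, I will report the missing signal as possibly artefactual.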